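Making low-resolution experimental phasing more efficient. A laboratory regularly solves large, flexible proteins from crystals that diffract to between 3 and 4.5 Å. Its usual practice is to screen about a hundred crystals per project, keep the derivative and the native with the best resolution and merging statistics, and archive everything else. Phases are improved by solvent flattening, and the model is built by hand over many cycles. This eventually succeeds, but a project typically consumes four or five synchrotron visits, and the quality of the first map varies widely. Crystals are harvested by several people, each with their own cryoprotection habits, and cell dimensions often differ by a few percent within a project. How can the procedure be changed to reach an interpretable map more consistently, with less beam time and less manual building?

The biggest gain is to use the crystals you now archive. Those with matching cells can be merged to strengthen the anomalous signal, while those that differ sample the molecular transform at different points and allow multi-crystal averaging. At 3 to 4.5 Å, that often improves phases far more than solvent flattening alone.

First, make the variation deliberate. Have everyone follow one written cryoprotection protocol for the main batch, with natives and derivatives treated identically. Then push a few crystals into different cells with another cryoprotectant or stepwise dehydration, for example raising the PEG by 5% at a time. Record each treatment, and collect complete data from these, including the mildly changed ones, even if they diffract somewhat worse. Judge them by I/σ and Rpim, since Rmerge rises with multiplicity.

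For phasing, collect 360° at low dose from each of five to ten SeMet or derivative crystals, staying below roughly 5 MGy apiece. Process at the beamline and cluster by cell and intensity correlation with BLEND or xia2.multiplex. Merge within clusters, usually with cells agreeing to within 1%, and choose by anomalous correlation and substructure success. Stop when the sites and hand are clear. If selenium is too weak, tantalum bromide clusters can provide phases to about 6 Å and help locate the selenium sites.

Next, average with DMMULTI or phenix.multi_crystal_average, including any NCS. If the map is little more than an envelope, start with a cluster close in cell to the phased one, even at lower resolution. A difference of 1–2% can suffice, and one operator refined from near the identity may hold, whereas strong shrinkage can move the domains. Cell change is only a rough guide, so check that connectivity improves. Then cut each rigid domain from the best map and place it in the more distant clusters with Phaser, using a separate mask and operator for each domain. Extend phases gradually, dropping sets that correlate poorly. When the crystals all prove isomorphous, merging and MIRAS are the better route.

Build fully only after averaging and sharpening. Dock predicted or homologous domains, use the selenium sites to check the register, and refine with reference-model and secondary-structure restraints. Automated tracing is worth trying near 3 Å, while ISOLDE is more useful towards 4 Å.

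Try this first on a solved project's archived data. Comparing each map with the final model will show how many crystals you really need, at no cost in beam time.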